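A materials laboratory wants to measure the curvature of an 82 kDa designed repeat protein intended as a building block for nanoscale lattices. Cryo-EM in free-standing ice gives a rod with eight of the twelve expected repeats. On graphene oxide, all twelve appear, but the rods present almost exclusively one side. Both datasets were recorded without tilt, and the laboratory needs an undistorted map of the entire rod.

Such images arise from a mixture. Before freezing, molecules meet the air–water interface, which probably disorders one end in many of them. Graphene oxide preserves or stabilizes that end but favors one resting face.

Suppose a fraction f of N unsupported particles stays whole, and a fraction p of those presents a given view. That view has Nfp images. If f is one fifth and p is one twentieth, it makes up just 1% of the stack. With few classes, it is absorbed or rejected, and the map shows the shortened majority.

It follows that you should restore all rejected particles, remove the large eight-repeat classes and redo 2D classification with more classes until no further complete views emerge. Retain even tiny twelve-repeat classes with clear helices. Sorting in 3D may be less accurate, although the evidence is slim.

Because these survivors never lay on a support, their orientations may complement those on graphene oxide. If so, merge the intact sets, remove duplicates and refine, confirming that all twelve repeats stay clear. Otherwise, test a 30–35° tilt, which trades signal for views.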